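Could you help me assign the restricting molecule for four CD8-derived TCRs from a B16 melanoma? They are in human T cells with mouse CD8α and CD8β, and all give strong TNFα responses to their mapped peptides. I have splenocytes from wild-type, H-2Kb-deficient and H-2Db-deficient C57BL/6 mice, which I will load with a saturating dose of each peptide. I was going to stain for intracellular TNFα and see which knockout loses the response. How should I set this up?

Your TNFα assay suits this question. It becomes unreliable on splenocytes when you are looking for recognition of their own naturally presented peptides. That stimulus is probably weak enough to trigger degranulation with little cytokine, which is why self-reactivity testing needs CD107a. You are loading a saturating dose of peptides already known to elicit TNFα. Targets with the right class I molecule will therefore give a strong stimulus, and you can proceed as planned.

1. Label the three splenocyte preparations with a tracking dye and check that their viability is similar. Verify the knockouts by staining for Kb and Db.
2. Pulse each preparation with peptide for about an hour at 37°C, keeping an unpulsed portion. Wash thoroughly to remove free peptide.
3. Combine each TCR with pulsed and unpulsed cells of all three genotypes, using replicate wells and a constant cell ratio. Include medium alone and an irrelevant TCR. Pulsed wild-type cells are your positive control.
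4. Add brefeldin A after the first hour and harvest at five hours.
5. Stain for viability, human CD8, mouse CD8 and mouse TCRβ. Then fix, permeabilize and stain for human TNFα.
6. Measure the TNFα-positive fraction of live, dye-negative human cells carrying the receptor and mouse CD8. Subtract the highest matched negative control.
7. Assign Kb restriction when the response disappears on Kb-deficient cells but persists on the other two preparations. Assign Db restriction for the reverse pattern. If neither pattern appears, check the targets and peptide before interpreting the result.

Repeat the assay with a fresh set of splenocytes. A consistent loss on one knockout, with strong responses on the other targets, is enough to report the restricting molecule.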